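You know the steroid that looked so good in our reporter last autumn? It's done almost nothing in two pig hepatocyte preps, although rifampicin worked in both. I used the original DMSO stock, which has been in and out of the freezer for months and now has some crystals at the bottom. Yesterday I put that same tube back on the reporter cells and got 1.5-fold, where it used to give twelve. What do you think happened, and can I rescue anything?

Your stock has most likely lost its strength. The same tube now fails in the assay where it used to work, and rifampicin shows that both preps could respond, so the steroid hasn't yet had a fair test in pig cells.

The crystals point to precipitation. DMSO absorbs water each time a cold tube is opened, and hydrophobic steroids then drop out, leaving a weaker solution above. Chemical degradation is the next possibility. A decline in the reporter cells is less likely, and you can dismiss it if a positive control gave its usual response yesterday.

Make a fresh stock from powder in anhydrous DMSO. Meanwhile, save a little of the old supernatant, then warm the capped tube to 37 °C, vortex it and sonicate for ten minutes. Run fresh, redissolved and untouched material as dilution series on one reporter plate, with vehicle and a positive control. If redissolving restores activity, it was precipitation. If only fresh stock works, the old one has degraded or not fully dissolved. If both fail while the control works, check the powder by LC-MS or buy a new lot.

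Even if the old tube recovers, I'd retire it, because drawing liquid from above crystals has changed its concentration. If it's all you have, dissolve it completely and have the concentration and purity measured by HPLC. Store new stock in single-use aliquots, bring them to room temperature before opening, and check for crystals after dilution into medium.

From the two preps, you can keep the rifampicin and vehicle data, and any cells you froze, but the steroid results reflect an unknown dose. Repeat with verified stock at about 0.1 to 30 µM, solubility permitting, in 0.1% DMSO, renewed daily for 48 hours. If that is also flat, measure loss from the medium, since hepatocytes clear many steroids quickly, and consider a species difference if your reporter uses a receptor other than the pig's.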